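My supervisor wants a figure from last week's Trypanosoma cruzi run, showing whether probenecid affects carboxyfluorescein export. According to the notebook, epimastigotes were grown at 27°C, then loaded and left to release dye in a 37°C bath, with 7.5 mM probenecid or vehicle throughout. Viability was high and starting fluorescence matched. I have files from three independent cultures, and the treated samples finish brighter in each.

Seeing 27°C made me pause, because epimastigotes assayed at that temperature can show little inhibitor response despite having a working exporter. Here, though, it was only the culture temperature. Loading and release both took place at 37°C with enough probenecid, so nothing needs repeating to answer this question. I will gate at each vehicle control's 95th percentile, subtract its positive percentage from the treated value, and plot the three cultures. The caption will say that probenecid inhibits dye export at 37°C.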